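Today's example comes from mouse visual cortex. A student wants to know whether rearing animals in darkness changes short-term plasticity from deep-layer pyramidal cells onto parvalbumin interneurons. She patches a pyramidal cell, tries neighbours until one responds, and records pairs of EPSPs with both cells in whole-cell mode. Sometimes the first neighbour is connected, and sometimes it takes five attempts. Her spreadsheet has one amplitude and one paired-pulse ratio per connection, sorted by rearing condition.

A quick comparison of those columns could credit darkness with a difference made by her pipette. If partners are harder to find in one group, its pyramidal cells have been dialysed longer before she measures anything.

Why should that matter? At rat layer 5A inputs to fast-spiking cells, presynaptic dialysis appears to raise release probability, even with no chelator added. Expect those EPSPs to nearly double in 20–30 minutes, while failures and paired-pulse ratio fall. Mild facilitation can disappear. Yet the corresponding layer 2/3 synapse stays put. If we cannot extrapolate between layers, we certainly cannot extrapolate to her mice.

So what should she do? First, she writes down both break-in times. Second, for each rearing condition and age, she records untreated connections for about 50 minutes, giving two spikes at 10 Hz every 7–10 seconds.

Third, she averages five sweeps per bin, divides by the mean of the last ten minutes, and looks for a plateau. Within each pair, she compares early and late failures and the ratio of mean second EPSP to mean first. Growth with both falling suggests more release. Unreliable connections are especially informative, because they have failures to lose.

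Fourth, and this is the step to remember, she locates any drift by changing one partner at a time. Postsynaptic changes, such as polyamine washout, can also move those measures. She keeps an interneuron for at least 45 minutes and patches a new pyramidal cell. In other recordings, she replaces the interneuron instead. Whichever newcomer restarts the drift is probably responsible.

Fifth, she times everything from that cell's break-in, collects 50–100 flat sweeps at the plateau, and discards recordings whose access resistance changes by over 15%.

Finally, she compares groups at matched times, both early and late. Early values are probably closer to the intact synapse, and a convincing rearing effect should appear in both windows.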